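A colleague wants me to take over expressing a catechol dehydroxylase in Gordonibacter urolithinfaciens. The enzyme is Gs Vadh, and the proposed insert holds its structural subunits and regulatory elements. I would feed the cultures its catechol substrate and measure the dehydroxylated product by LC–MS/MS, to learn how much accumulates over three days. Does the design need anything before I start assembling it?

Compact inserts fail in this host for the Eggerthella lenta dopamine and catechin enzymes, which must bring their own accessory genes. I would include those by default for any Eggerthella-type enzyme. Gs Vadh, however, is a Gordonibacter-type enzyme, and it is known to work in G. urolithinfaciens without a transferred accessory set. There is nothing to add. I'll assemble the insert as proposed and measure product over the three days, with the donor strain and an empty-vector culture run in parallel.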